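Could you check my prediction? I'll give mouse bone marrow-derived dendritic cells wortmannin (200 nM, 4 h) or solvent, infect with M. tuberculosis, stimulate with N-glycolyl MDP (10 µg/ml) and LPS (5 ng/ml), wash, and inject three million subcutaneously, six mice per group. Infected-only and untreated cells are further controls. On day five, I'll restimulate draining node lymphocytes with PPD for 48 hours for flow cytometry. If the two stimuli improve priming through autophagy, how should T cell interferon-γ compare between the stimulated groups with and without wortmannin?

Wortmannin covalently inhibits PI3 kinases, including Vps34, which cells need to start forming autophagosomes. MDP signals through NOD2 and LPS through TLR4, and both can induce autophagy, helping deliver mycobacterial antigen for loading onto MHC class II. The injected cells then prime T cells, and PPD restimulation reveals how large that response was. Blocking autophagy beforehand should therefore remove much of the benefit of the stimuli.

I do wonder whether wortmannin could simply leave you with dead or poorly costimulating dendritic cells. That would take substantial death or a failure to mature, and 200 nM for four hours is a short, conventional exposure that these cells generally tolerate. LPS drives CD80 and CD86 largely through NF-κB and interferon signalling, which should remain functional, and PI3K inhibition tends, if anything, to increase IL-12. Free drug is also short-lived in medium and is washed away before injection, so the T cells won't be exposed. Such damage seems unlikely to be large here, and it wouldn't reverse the predicted direction anyway.

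So, if your hypothesis holds, **the stimulated group with wortmannin should give fewer interferon-γ-positive T cells than the stimulated group with solvent**, most clearly among CD4 cells. I'd expect the response to fall towards the infected-only level, though not necessarily all the way, with mice given untreated cells showing the lowest PPD response.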